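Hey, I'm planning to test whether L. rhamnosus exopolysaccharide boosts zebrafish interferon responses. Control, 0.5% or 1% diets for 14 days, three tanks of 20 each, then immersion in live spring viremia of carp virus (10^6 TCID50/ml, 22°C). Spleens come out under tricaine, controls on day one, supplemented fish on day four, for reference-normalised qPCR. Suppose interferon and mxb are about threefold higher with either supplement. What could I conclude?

The obvious reading is that the exopolysaccharide strengthens the antiviral response, with interferon and its target mxb rising together and 0.5% already giving the full effect.

However, your controls will have been infected for one day and your supplemented fish for four. The virus itself induces these genes, so could the difference simply reflect how much it has replicated? If everyone were sampled together, you would at least be comparing the same stage of infection. Here the supplemented fish get three extra days, enough for several rounds of replication and spread from the gills and skin to the spleen. That could easily raise interferon and mxb threefold or much more on an ordinary diet. Similar values at both doses are also just what you would expect if timing were responsible. Reference genes correct for RNA input and cannot remove this difference, and neither can replicate tanks, because diet and sampling day are completely confounded.

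So you couldn't conclude that the supplement boosts interferon, or that it doesn't. Sample all three diets on the same days, ideally just before challenge and on days one and four, taking about five fish per tank each time and treating the tank as the replicate. Measure viral RNA in the same spleens too. Higher interferon and mxb than in same-day controls, with equal or lower viral load, would support the boost you're looking for.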